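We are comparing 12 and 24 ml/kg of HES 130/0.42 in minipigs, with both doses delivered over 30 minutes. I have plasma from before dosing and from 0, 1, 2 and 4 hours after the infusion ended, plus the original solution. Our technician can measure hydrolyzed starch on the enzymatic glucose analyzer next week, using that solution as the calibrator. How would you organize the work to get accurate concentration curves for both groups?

Have your technician run o-toluidine beside the analyzer, and build both curves from the o-toluidine results. It measures total glucose, whereas the analyzer misses substituted units. By your zero-hour draw, circulating starch has already undergone most of its increase in substitution and no longer matches the calibrator. Plan for o-toluidine values approximately 15–30% higher from zero through four hours.

1. Process samples and calibrators together through hot alkali, ethanol precipitation, acid hydrolysis and neutralization, then divide each hydrolysate between the assays.
2. Check that the original solution's unsubstituted fraction is close to 0.58.
3. Confirm agreement using freshly spiked, ice-cold predose plasma, processed immediately. Never align the assays on the zero-hour sample.
4. Compute substitution as 1 − (unsubstituted glucose/total glucose).
5. In each dose group, analyze the jump from solution to zero hours separately from subsequent drift, which may differ by dose.

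The range comes from limited work in pigs. Your paired measurements will show whether it holds for these animals, so avoid applying it as a multiplier.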